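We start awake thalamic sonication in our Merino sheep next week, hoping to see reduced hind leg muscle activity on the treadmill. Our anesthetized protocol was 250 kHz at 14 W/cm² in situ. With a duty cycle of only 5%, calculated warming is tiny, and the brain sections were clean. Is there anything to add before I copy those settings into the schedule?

Yes, adjust the intensity for each sheep first. A low duty cycle and clean sections don't establish what an awake animal will tolerate, and most may shake their heads or move abruptly at your setting. Try roughly ten seconds of pulsing, go lower if the sheep reacts, and keep retesting until it carries on undisturbed. You will probably land around 5 W/cm², about a third of your plan, although that guide comes from sparse evidence. Suppression can still be measurable there, so verify it against no-ultrasound runs and off-target runs at the same intensity.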